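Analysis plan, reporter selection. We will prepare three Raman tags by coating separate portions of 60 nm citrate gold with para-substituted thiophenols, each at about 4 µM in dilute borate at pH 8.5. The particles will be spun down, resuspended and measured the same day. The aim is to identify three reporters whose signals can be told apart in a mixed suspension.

Candidates will be sorted by the Hammett constant of the para group, σp, before any spectra are compared. Distinct bands do not ensure a usable suspension, and neither does polarity. Under these conditions the electron-donating amino, hydroxy and methoxy groups aggregate the gold, whereas reporters above roughly −0.2 leave it dispersed when freshly coated. We will therefore exclude those three donors and assess band overlap only within a high-σp shortlist. The first set taken to spectral analysis will be nitro (0.78), cyano (0.66) and trifluoromethyl (0.54).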